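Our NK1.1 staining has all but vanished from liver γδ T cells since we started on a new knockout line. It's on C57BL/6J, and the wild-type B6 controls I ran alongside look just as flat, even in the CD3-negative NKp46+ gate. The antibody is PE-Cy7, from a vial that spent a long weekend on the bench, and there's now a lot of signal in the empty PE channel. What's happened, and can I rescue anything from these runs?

Your PE-Cy7 has almost certainly degraded. Light and warmth damage the Cy7 acceptor, so the antibody still binds but emits as PE. That explains both the new PE signal and the flat wild-type NK cells, which should be brightly NK1.1+ on B6.

To confirm it and get going again:

1. In an existing file, plot PE against NKp46 on CD3-negative cells. If the PE signal sits on the NKp46+ population, it is your missing NK1.1.
2. Stain beads and B6 splenocytes with the old vial and a fresh or borrowed one, and compare them uncompensated. If only the old one is bright in PE and dim in PE-Cy7, bin it.
3. If both look poor, suspect light exposure or prolonged fixation, and have the facility check the PE-Cy7 detector and filter. PK136 on APC or BV421 avoids the tandem altogether.
4. Keep the replacement dark at 4°C, wash out fixative after 15 to 20 minutes, and make compensation controls from that same vial.

Because PE was empty, you have a good chance of rescuing the runs:

1. Rebuild the compensation with PE assigned to NK1.1 and PE-Cy7 left out. Use that day's NK1.1 single stain if it came from the bad vial. Otherwise, make one now, accepting that it may have degraded further.
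2. Set the gate separately for each run, using CD3-negative NKp46+ cells as the positive reference and conventional T cells as the negative. Avoid the CD3-intermediate cells, since liver is full of NK1.1+ NKT cells.
3. Apply it to the γδ cells and check that the wild-type frequencies match your earlier data. Inspect neighbouring channels for PE spillover too.

Where the populations separate cleanly, you can compare percentages between genotypes within a run. Don't use the fluorescence intensities, and expect some undercounting, because γδ cells are dimmer for NK1.1 than NK cells are. Repeat the key knockout comparison with fresh antibody before publishing it.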